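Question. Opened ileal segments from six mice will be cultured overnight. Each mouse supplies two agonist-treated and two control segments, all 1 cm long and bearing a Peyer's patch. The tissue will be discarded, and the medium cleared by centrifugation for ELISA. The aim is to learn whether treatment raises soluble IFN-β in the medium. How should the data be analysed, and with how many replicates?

Model answer. Material is thrown away before measurement, which biases a result if it takes a distinctive share of the target along. Dropping incompletely read genome sites, for instance, understates diversity because variable sites fail most often.

Cultured ileum does shed villi, which can hold all the detectable transcriptional response, so an mRNA experiment would need that pellet as a separate sample. Here, however, the target is dissolved protein. It stays in the supernatant whether its source was attached or floating. Patch status, which can affect responsiveness, is already uniform.

Harvest as planned. Average the duplicate wells, and compare treated with control concentrations in a paired analysis, with the six mice as replicates.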